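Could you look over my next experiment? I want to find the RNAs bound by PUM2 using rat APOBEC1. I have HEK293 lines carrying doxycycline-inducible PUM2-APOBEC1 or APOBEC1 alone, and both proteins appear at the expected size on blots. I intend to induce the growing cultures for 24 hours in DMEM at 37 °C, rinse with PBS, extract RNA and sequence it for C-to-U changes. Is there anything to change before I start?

The usual approach is to let APOBEC1 edit under physiological conditions, and its flaw appears when the enzyme is purified. A purified nanobody fusion may reach only about 25% editing overnight at 37 °C in low salt, and show none by Sanger sequencing at 75 mM NaCl or 25 °C. Such work calls for about 20 mM NaCl, with cold saline reserved for pausing the enzyme during targeting.

Your fusion, however, is made by growing cells and acts inside them, where rat APOBEC1 fusions are known to edit. The limits for purified protein do not carry over, so go ahead as planned.

1. Grow three independent cultures of each line in normal DMEM, plus uninduced controls. Diluting the medium would only stress the cells.
2. Induce for 24 hours at 37 °C. Check that the two proteins are expressed at comparable levels, because background editing rises with enzyme abundance.
3. Rinse with PBS, lyse promptly, extract the RNA and treat it with DNase. The edits already exist by then, so the rinse cannot remove them.
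4. Amplify cDNA from a known PUM2 target and estimate T/(C+T) from sense-strand Sanger peaks. Editing below roughly 5–10% will need deep sequencing to be seen.
5. Prepare stranded libraries and sequence all groups to similar depth.
6. Call C-to-U changes at well-covered positions, excluding genomic variants and changes present in uninduced cultures.
7. Keep clusters that occur in all three replicates and exceed the editing produced by APOBEC1 alone.
8. Confirm that known PUM2 motifs or binding sites are enriched near those clusters.

Experience with these fusions differs among labs, including how much salt the purified ones tolerate. Use the known target in step 4 to check your own construct before committing to the full run.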